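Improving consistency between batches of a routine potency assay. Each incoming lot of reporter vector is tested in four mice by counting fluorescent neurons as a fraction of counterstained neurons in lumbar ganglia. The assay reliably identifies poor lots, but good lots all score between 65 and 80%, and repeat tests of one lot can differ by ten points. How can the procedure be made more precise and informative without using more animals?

Lower the test dose. Good lots bunching at 65 to 80% suggests the assay is near saturation, where potency differences barely change the count. Use a dilution of a reference lot that labels about 30 to 40%, trying threefold and tenfold first, and spread this calibration across scheduled tests.

Report results relative to that reference, stored as single-use aliquots. With only four mice, the most efficient comparison is to co-inject a fixed dose of reference vector carrying a second color, once you've checked that the two don't compete. The ratio cancels much of the injection variability.

Titer lots side by side by ddPCR, fix the ganglia, harvest day and imaging settings, and count blind. Record intensity per neuron too. Recounting existing slides will show whether the ten-point spread comes from scoring or arises earlier. While recounting, add any bright neurons lacking counterstain to both counts, and note satellite cell nodules. Heavy expression can weaken Nissl staining or kill neurons, which might shave a few points off strong lots.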